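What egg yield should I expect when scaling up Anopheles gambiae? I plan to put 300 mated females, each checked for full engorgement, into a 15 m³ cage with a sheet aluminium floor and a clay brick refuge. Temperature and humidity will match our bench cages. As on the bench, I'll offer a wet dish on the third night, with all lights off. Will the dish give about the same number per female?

Best answer: Poor feeding is the usual fear when scaling up, but selecting engorged females takes care of it. What you haven't preserved is the proportion of collector to cage. As the surroundings grow, a collector becomes easier to miss, especially if those surroundings imitate it, and recovery can fall while production stays the same.

Your dish will be a speck on a sheet of aluminium, which probably resembles water to a gravid female. Laying on the floor is common under these conditions. Expect the dish to give fewer eggs per female, though there is no established figure for how many fewer. It would be easy to conclude, wrongly, that the big cage reduces fecundity.

I would give up total darkness on collection nights. Before dusk, stand a 16 cm dish, holding wet sponge topped with filter paper, close to the refuge. Shine a weak lamp on it until morning, leaving the room lights on their normal schedule. Begin at the lowest brightness that visibly marks out the dish. This advice rests on experience in one facility, so clean a few marked floor patches beforehand and examine them next day. If the lamp is doing its job, they should hold few eggs.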